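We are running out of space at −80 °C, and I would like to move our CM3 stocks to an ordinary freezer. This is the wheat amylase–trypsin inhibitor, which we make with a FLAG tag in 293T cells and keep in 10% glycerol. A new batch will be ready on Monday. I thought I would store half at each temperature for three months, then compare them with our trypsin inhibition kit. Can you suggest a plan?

Change the enzyme to α-glucosidase. Despite its name, recombinant CM3 can lack activity against both trypsin and amylase, so your kit could make both freezers look ruinous. For 293T material, α-glucosidase has the best support, although that support is modest.

On Monday, remove the glycerol from a sample and titrate it against yeast α-glucosidase, following p-nitrophenyl-α-D-glucopyranoside cleavage at 405 nm. Include buffer, acarbose and mock-purification controls. If inhibition does not rise with dose, try another enzyme source before storing anything. After three months, repeat and compare freezers using 100 × IC50(fresh) / IC50(stored).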